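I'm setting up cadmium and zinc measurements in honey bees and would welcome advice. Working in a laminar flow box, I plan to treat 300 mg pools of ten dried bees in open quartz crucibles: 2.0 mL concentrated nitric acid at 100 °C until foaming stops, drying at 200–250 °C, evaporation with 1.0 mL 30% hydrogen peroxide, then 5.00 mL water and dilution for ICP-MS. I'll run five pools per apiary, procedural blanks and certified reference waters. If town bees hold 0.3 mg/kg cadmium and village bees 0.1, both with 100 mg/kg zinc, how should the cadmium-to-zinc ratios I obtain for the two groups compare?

Nitric acid and peroxide break down the bee tissue and leave cadmium and zinc as nitrates, phosphates and, on stronger heating, basic salts or oxides. None of these is appreciably volatile at 200–250 °C. Open evaporation is a real problem for mercury, but cadmium losses become a concern at dry-ashing temperatures, roughly 450–500 °C and above, and zinc is less volatile still.

Could metal stay behind in the crucible instead? Quartz reacts very little with these elements at your temperatures. Water may leave some baked residue undissolved, which would lower absolute values without showing up in reference waters, and taking it up in about 2% nitric acid guards against that. To distort your comparison, however, cadmium recovery relative to zinc would have to differ substantially between town and village bees. Both are the same tissue, at the same mass, treated identically, so proportional losses cancel when you compare their ratios.

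There is also plenty to measure. Before further dilution, 300 mg in 5.00 mL gives 18 µg/L cadmium for town bees and 6 µg/L for village bees, with 6 mg/L zinc in both. Even after a tenfold dilution, cadmium is comfortably within ICP-MS range.

You should therefore find a cadmium-to-zinc ratio about three times as high in the town bees, with expected values by mass of 0.003 for the town and 0.001 for the village.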